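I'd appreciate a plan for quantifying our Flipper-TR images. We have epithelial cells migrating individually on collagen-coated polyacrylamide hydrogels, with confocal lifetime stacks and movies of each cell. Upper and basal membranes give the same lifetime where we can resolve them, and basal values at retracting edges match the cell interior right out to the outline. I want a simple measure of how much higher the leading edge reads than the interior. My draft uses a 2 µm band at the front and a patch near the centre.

Your band and central patch are suitable for these cells.

I would advise differently on glass or silicone, where attached membrane has a lower lifetime than free membrane, by around 0.25 ns on glass. Capturing both at the outline is the likely source of an elevated border, 1–2 µm across, that appears even at inactive edges. A narrow front band would then exaggerate the effect of protrusion.

On your gels, however, the two surfaces read alike, so mixing them adds no offset. Your flat retracting edges agree with that. You can keep the outer pixels and proceed as drafted.

1. Use each movie to locate the edge that was advancing when the lifetime image was taken.
2. Place the 2 µm band there, and position the central patch by the same rule in every cell.
3. Extract both basal lifetimes with identical settings, and subtract the centre from the front.
4. Plot the per-cell differences and summarize them across independent preparations.

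A positive difference generally indicates higher tension at the front. Should you change substrate, compare the upper and basal membranes again before reusing this analysis.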